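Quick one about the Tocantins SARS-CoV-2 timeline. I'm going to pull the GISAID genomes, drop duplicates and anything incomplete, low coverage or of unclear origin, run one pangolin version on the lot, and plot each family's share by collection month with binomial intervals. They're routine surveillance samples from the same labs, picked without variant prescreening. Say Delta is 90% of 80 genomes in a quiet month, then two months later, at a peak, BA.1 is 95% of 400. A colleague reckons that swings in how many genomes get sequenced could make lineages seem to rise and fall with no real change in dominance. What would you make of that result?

An infection reaches the plot by being swabbed, selected, sequenced, passed through quality filters and assigned a lineage. Losses at any step distort a share only if they favour one lineage over another.

Sequencing volume by itself changes counts and precision, but leaves the expected share unchanged. Delta at 72 of 80 has a 95% interval of roughly 81–95%, and BA.1 at 380 of 400 has one of roughly 92–97%. Delta therefore falls from 72 genomes to at most 20 despite five times as much sequencing. Its odds drop from 9:1 to at most 1:19, a shift of at least 170-fold. Selection would have to change by a comparable factor to manufacture that, which is implausible for routine samples from the same laboratories without variant prescreening.

The coverage filter can be selective, because primer mismatches cause some lineages to fail more often. However, even a twofold difference in retention would leave each month's majority intact, and dropout in BA.1 would understate its rise. Further along, deduplication prevents double counting, a single pangolin version readily separates these lineages, and collection dates keep submission delays from shifting the timeline.

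The result shows a real replacement of Delta by BA.1 as the dominant lineage in the sampled population within those two months. The colleague's concern applies to raw counts or months with a handful of genomes, but cannot explain these proportions. Showing each month's total beside its interval will make that clear.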